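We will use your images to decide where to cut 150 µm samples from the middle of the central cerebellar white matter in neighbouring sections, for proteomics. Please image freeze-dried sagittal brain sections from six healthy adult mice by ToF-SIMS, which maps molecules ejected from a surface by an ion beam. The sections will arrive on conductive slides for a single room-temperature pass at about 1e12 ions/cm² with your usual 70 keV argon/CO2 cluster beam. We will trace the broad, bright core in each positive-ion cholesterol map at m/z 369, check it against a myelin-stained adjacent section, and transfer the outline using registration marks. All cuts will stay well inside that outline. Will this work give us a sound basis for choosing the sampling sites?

Cholesterol is abundant in myelin and gives a strong ion at m/z 369 after losing water, so cerebellar white matter should appear bright. The main complication is that ToF-SIMS reads only the surface, and cholesterol can migrate upward and form crystals in dried tissue under vacuum at room temperature. That can distort concentrations, depth profiles and fine boundaries, and can mask other lipids. Here, however, cholesterol itself is the marker, and the target is a broad structure already rich in it. Surface enrichment should leave that core recognisable, while any misleading spread into grey matter would show as disagreement with the myelin stain.

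Beam damage is the next consideration. A dose of 1e12 ions/cm² amounts to one impact per 100 nm². Large cluster craters may overlap at that spacing, but they remove only a shallow layer from a section micrometres thick and leave comparatively little chemical damage. A single pass should therefore give ample contrast. The proteomics samples come from neighbouring sections, so their proteins never encounter the beam.

Transferring the outline introduces some error through shrinkage, distortion and anatomical change between sections. A 150 µm sample extends 75 µm either side of its centre, whereas the central white matter is generally several hundred micrometres across at its broad parts. A mismatch of a few tens of micrometres would matter in the thin branches entering the folia, but should not displace a cut kept well inside the core. The deep cerebellar nuclei lie within this region in some sagittal planes, yet they are distinguishable from compact white matter on the planned myelin stain.

Yes, this work should give a sound basis for choosing the sampling sites, and confidence in that is high. The decision needs only coarse anatomical contrast, which the cholesterol map supplies and the stain independently confirms. Go ahead as planned.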